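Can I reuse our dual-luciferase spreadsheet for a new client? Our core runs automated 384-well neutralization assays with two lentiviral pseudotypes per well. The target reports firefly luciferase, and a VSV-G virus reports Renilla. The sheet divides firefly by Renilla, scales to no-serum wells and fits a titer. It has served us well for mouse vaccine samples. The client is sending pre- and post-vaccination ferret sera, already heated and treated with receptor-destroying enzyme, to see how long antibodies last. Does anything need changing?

The envelope on your Renilla virus may need changing. Ferret sera can neutralize VSV-G without any VSV exposure, and the client's treatments do not reliably prevent it. Your success with mice does not carry over.

Your sheet reports true target infectivity divided by the fraction of Renilla virus surviving. As an arithmetic example, a true 45% becomes 60% if a quarter of the standard is lost. The serum looks weaker than it is, and the ratio hides the reason.

Here is how I would proceed.

1. Obtain the Renilla reporter with RdPro, a modified feline RD114 envelope. This matters most, as it is the better starting choice for ferrets. Keep VSV-G for mice, and try both for any other species.
2. Run a trial plate with both standards and several sera from before and after vaccination. Match the production cells, backbone and serum treatment, and span all dilutions, especially the least dilute.
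3. Examine each luciferase alone. Compute 100 × (serum well − background) / (no-serum mean − background), and plot it against dilution.
4. Approve a standard only if it hovers around 100% with no dose response. Let the spread of your no-serum wells define how close is enough.
5. Set the sheet's expected curves and quality flags afterward. Repeat the trial if the serum supplier or treatment changes.

Loss of VSV-G alone, with steady RdPro and no target inhibition by pre-vaccination serum, is probably an envelope quirk and does not discredit the sera. Loss of both standards warrants checking for cell toxicity or broad inhibition. Target inhibition before vaccination suggests leftover inhibitors or earlier exposure.

Should you be stuck with an inhibited VSV-G, remove the Renilla division. Scale firefly to its no-serum wells and use the matched pre-vaccination samples for specificity.

Little has been documented about how strong or common this effect is, so don't skip the trial even with RdPro.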